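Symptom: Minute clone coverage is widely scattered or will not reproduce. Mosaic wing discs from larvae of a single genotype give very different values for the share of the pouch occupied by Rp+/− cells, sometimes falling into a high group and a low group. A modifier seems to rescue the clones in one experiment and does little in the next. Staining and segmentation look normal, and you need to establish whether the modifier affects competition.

The first suspect is a mixture of male and female larvae. Minute cells occupy substantially less of the pouch in males, and the two distributions may barely overlap. The pooled mean is pM + (1 − p)F, where p is the male fraction and M and F are the means for each sex. Extra females therefore imitate rescue, and extra males imitate enhancement.

Work through these steps, of which the first matters most.

1. Sex larvae before dissection, then use one sex throughout or analyse each separately. Keep doing so in rescue backgrounds, since the gap persists with Xrp1 knockdown and, apparently more weakly, in Xrp1 heterozygotes.
2. Confirm the diagnosis with males and females from the same vial. The low group is probably male, but measure the gap under your own induction conditions.
3. Put same-sex controls in every heat-shock batch, because coverage drifts between batches even within a sex.
4. Calculate loser area divided by pouch area for each disc, and compare it with those controls.
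5. Measure death separately. Image the full depth, as dying cells tend to lie basally. Score the apoptotic fraction of losers within about two cell diameters (8 µm) of winners, and again in clone centres. Border death is fairly steady between batches and shows no detectable sex difference.
6. Read the two measures together. Reduced coverage with unchanged border death suggests altered growth, while blocking apoptosis can lower border death without raising coverage.
7. If you suspect uneven induction, test neutral clones and an autosomal hs-FLP. Expect the gap to be absent in the former and to remain with the latter, which argues against X-linked FLP dosage.

The evidence comes from one laboratory, although it covers RpS3, RpL27A, flip-out clones and mitotic recombination clones. The mechanism is unknown, so report lower male coverage without calling it stronger competition. Do not assume this direction in other tissues or in Myc supercompetition, where females reportedly eliminate more losers.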